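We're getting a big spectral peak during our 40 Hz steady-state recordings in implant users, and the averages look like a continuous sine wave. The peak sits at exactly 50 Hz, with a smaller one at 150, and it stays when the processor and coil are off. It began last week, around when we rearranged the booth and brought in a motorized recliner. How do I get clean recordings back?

That's mains interference and its third harmonic, most likely from the recliner's power supply. Watch the live spectrum while you try these in order.

1. Unplug the recliner at the wall, since its supply stays live when the motor is idle. If the peak disappears, position each participant and then unplug it before recording, or use a manual chair.

2. Check what else moved. Unplug power strips, chargers, lamps and monitors one at a time, and move any offender outside the booth. Keep electrode leads short, braided and about a meter from power cables.

3. Check the electrodes, especially ground and reference. Aim for under 5 kΩ and within 2 kΩ of each other, because imbalance lets hum in. Swap any lead that could have been pinched in the move.

4. Restore the original outlet arrangement, with the recording equipment on its approved isolated supply, to remove any new ground loop. If the hum persists, have clinical engineering check the booth's earth connection.

A narrow 50 Hz notch is the fallback, provided you check its effect on amplitude and phase at 40 Hz. Last week's data are probably usable if the amplifier didn't clip. Reanalyze them in whole-second epochs, which put 40 and 50 Hz in separate bins, and exclude 50 Hz from the noise estimate.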